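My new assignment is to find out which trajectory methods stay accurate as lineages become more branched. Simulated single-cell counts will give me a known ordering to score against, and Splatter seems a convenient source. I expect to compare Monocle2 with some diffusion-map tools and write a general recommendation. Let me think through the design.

Pseudotime rankings depend on who generates the trees, so Splatter alone cannot support general advice. Its embeddings frequently put branch ends close to earlier stretches of the tree. The more such shortcuts there are, the worse Monocle2 orders cells, whereas diffusion-map tools stay accurate. Too little divergence is the likely cause, though merging by noise or embedding remains possible. I'll run everything on PROSSTT too, matching branching and cells per branch, and keep the scores separate by number of bifurcations. My recommendation will go to methods whose advantage survives both simulators.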